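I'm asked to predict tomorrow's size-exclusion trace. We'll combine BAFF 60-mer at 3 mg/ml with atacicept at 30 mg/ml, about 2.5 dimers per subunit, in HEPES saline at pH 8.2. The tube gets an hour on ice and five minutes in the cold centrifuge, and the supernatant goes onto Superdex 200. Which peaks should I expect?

Too little receptor is the obvious worry, but we have more than enough for every site.

What catches my eye is that the detector sees only one portion of the tube. If the target collects elsewhere, it reads low however much was made. Migration assays do this when cells cross a membrane, fall off, and escape the count of those still attached.

Our complex will drop out of view in the pellet. So I expect free atacicept and essentially no early peak, which could pass for irreversible crosslinking.

I know that this complex precipitates almost fully on ice and redissolves, intact and coated, at room temperature, though I don't know why. I'll rewarm a chilled aliquot to confirm it. Then I'll save the pellet, take it up in room-temperature buffer, and inject that on a room-temperature column. The early peak should appear, and I'll keep it off ice.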